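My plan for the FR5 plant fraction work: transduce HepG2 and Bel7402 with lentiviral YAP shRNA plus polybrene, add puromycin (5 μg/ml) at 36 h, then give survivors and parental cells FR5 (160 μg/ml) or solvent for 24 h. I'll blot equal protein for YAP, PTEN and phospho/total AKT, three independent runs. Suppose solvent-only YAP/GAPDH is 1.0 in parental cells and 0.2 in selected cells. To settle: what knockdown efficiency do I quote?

Quote about 80% knockdown of YAP protein relative to parental cells: (1 − 0.2/1.0) × 100. Calculate it separately for HepG2 and Bel7402 in each run, and report the mean and standard deviation of the three runs.

The solvent-only lanes are the right comparison because FR5 may itself change YAP. Dividing by GAPDH corrects small loading differences, and puromycin removes untransduced cells, so the figure describes the average across the selected pool.

Could transduction and selection lower YAP regardless of the hairpin's sequence? They can stress cells and shift protein levels modestly in either direction, but a fivefold fall in the very protein being targeted is far beyond what that would be expected to do. Even if the procedure alone moved YAP by 20% either way, the sequence-specific knockdown would be 75–83%. A non-targeting hairpin would refine the figure, but is unlikely to change it much.

The wording to use is: "YAP protein, normalized to GAPDH, was reduced by approximately 80% relative to solvent-treated parental cells."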